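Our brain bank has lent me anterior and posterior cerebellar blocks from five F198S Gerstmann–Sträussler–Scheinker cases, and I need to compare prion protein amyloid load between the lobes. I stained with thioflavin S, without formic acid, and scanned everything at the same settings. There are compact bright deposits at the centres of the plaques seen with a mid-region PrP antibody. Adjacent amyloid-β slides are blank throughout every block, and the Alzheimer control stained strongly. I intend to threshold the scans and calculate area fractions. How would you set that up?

Ordinary thresholding suits this material. F198S cerebellum causes trouble when pFTAA or HS-84 is used to find the amyloid, since those dyes can leave cores unlit and show a border of probable amyloid-β. Such a border can also enlarge a thioflavin mask. You used thioflavin S, which does stain these cores, and your blocks have no detectable amyloid-β. The compact, PrP-positive deposits can be measured as they stand.

1. Code the scans so that the person analysing them does not know the lobe or case.
2. Outline the same cortical layers in each section, leaving out tears, folds, meninges and empty space. Analyse the entire outline, or lay a regular grid of fields over it from a random starting point.
3. Correct uneven illumination and subtract background in the same way for all images.
4. Choose a threshold on a handful of fields spanning light and heavy deposition. It should follow the edges of the compact cores. Lock it before processing the rest.
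5. Review the overlays for dust and autofluorescent pigment. Be sparing with any minimum size filter, because cores average about 30 µm across and glancing cuts will look smaller.
6. For each lobe of each case, sum the core areas and the tissue areas. Amyloid load is 100 × summed core area / summed tissue area.
7. Subtract the posterior value from the anterior value within each case. Show the five paired results and their mean difference with a confidence interval. Fields from one brain are not independent replicates.
8. Rerun the analysis with slightly higher and lower thresholds to see whether the direction of the difference holds.

If you want a figure from the PrP antibody slides too, call it total PrP deposition. Expect it to be much larger, because it takes in diffuse, nonamyloid protein. The slides you already have are sufficient for the comparison you describe.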